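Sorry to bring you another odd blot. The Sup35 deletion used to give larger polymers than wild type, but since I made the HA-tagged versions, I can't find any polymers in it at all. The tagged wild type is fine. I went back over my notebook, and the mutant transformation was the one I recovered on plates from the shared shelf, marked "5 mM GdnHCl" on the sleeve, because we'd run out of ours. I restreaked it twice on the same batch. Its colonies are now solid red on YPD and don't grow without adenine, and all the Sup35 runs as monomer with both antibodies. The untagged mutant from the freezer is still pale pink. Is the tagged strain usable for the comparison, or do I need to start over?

You'll need to remake it or put the prion back, because the guanidine plates have almost certainly cured it of [PSI+]. At 5 mM, GdnHCl inhibits Hsp104, and three rounds of colony growth are plenty to dilute out the seeds. Red colonies, no growth without adenine and monomeric Sup35 all fit, and returning to normal medium won't reverse it.

I'd repeat the tagging in the pale pink freezer stock using fresh guanidine-free plates. First confirm that the stock grows without adenine and still gives the larger polymers. Keep three or four independent transformants, verify the construct, and freeze them straight away. Then run them on SDD-AGE beside the untagged mutant and both wild types, probing with both antibodies. If they match their parent in color and polymer size, go ahead with the comparison.

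If the tagging was laborious, you can rescue the existing strain by cytoduction, although that needs a kar1 partner and suitable markers. Transforming it with extract from the pink mutant is another route. Either way, the prion should come from that mutant, and passage through full-length Sup35 could alter it. Avoid inducing [PSI+] afresh by overexpression, since you would get new variants whose polymer sizes could differ regardless of the deletion.

The one thing the cured strain can't tell you is whether the deletion tolerates the tag. If the new transformants also turn red on clean plates while an untagged control taken through the same transformation stays pink, suspect the tag. In that case, move it or simply compare the untagged strains with your Sup35 antibody.

Keep the red strain as a matched [psi-] control, and check whether anything else went onto that batch of plates. Guanidine also cures [PIN+], which you wouldn't notice from colony color.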